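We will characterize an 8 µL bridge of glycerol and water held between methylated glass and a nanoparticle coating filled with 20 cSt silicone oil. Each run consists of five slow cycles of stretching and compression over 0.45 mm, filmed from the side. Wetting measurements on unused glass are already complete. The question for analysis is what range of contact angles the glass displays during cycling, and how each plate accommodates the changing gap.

Measure the glass angle at every height, and track angle and radius separately at both plates. Substituting dry values or assuming lubrication can badly understate the range, because oil carried across the bridge can form a pinning ridge on the glass.

We expect the infused end to slide while the glass end holds nearly still, sweeping about twice its dry range. We will report the full loop without fitting plateaus. Since the ridge explanation is indirect, we will check it with dyed oil and sessile drop cycling before and after oil contact.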